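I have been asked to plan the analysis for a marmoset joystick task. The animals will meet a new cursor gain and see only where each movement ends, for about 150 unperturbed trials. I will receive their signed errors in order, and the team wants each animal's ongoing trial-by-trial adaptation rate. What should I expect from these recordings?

People learning new gains show lower rates early than late. For marmosets that is only a risk, so I will plot their errors. Any run of same-signed, decaying errors lowers the estimate, whatever the species, and could make different starting errors resemble different adaptation.

My rate will be minus the slope of the next error change regressed on current error. Noise alone gives about one, so I cannot call it proof of correction. I will exclude any initial transient with a conservative cutoff and fit the settled remainder, asking for more trials if errors never settle.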